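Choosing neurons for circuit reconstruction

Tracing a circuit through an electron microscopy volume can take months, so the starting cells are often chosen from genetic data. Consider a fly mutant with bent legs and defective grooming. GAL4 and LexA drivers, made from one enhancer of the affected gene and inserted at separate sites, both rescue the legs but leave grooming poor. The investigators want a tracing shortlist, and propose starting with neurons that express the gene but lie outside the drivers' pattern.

Such data can arise when cells are missed, but also when the enhancer fragment itself impairs grooming and hides its rescue. Both drivers carry that fragment, so their agreement cannot separate these explanations. Before shortlisting, measure grooming in nonmutant flies carrying each driver alone, at rescue copy number, against matched driver-free flies. Then rescue without the fragment, using an unrelated enhancer that covers the same candidates and is harmless alone. If grooming returns, the neurons about to be discarded belong on the shortlist. How commonly fragments interfere is unknown.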